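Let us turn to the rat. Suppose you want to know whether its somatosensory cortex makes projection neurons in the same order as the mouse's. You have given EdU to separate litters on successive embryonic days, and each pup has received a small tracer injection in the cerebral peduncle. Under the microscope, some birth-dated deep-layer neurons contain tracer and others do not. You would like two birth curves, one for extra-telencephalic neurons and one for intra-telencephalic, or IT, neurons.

What does a dark cell tell you? It tells you only that it took up no tracer. In mice, small peduncle injections catch mainly neurons born on embryonic day 13.5. Those born a day earlier stay dark, and they stay dark after callosal tracing too. Call them IT, and you can turn the birth order upside down.

So make the IT cells light up. While young, they broadly send axons into the corpus callosum, even many that later withdraw them. Flood that tract with 0.5% fluorescent cholera toxin B before pruning. Aim for the tract itself, since cortical injections reach only some axons. Then, in the opposite hemisphere, calculate the share of birth-dated excitatory neurons carrying tracer, by layer and birthday.

In mice, we inject on postnatal day 5 and look on day 10. You cannot assume that schedule or the coordinates transfer to rats. Pilot several ages, check tracer confinement after two hours, and require labeling in most upper-layer neurons. Add a second color subcortically, which should barely overlap, and keep doubly negative cells in their own category.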